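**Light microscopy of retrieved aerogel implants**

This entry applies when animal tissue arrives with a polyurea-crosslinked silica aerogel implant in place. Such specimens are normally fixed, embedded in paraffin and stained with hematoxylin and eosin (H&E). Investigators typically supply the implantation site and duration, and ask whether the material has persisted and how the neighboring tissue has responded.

The slide chosen in step 2 matters more than anything else in this procedure.

1. Document the implant's presence, dimensions and condition at retrieval. This lets you trace a later absence to preparation.

2. **Obtain egg albumin-coated glass slides, and name them on any outside request.** Albumin keeps the aerogel attached through H&E and coverslipping. Do not substitute poly-L-lysine, silane or Superfrost slides. Although the material endures processing and sectioning, it is readily shed from these early in staining, leaving an implant-shaped space that resembles resorption or a cyst. Attached cells may go too, understating the response. Polymethylmethacrylate embedding with plastic slides also preserves the implant, but the plastic's refractive index degrades the image.

3. Section at 5 µm and collect spares. The implant is hard, so a uniform slice can take several tries.

4. Stain one test section alongside unimplanted aerogel before running the rest, because albumin's reliability is not well established. Examine both before dewaxing and after coverslipping. Material absent at the outset was probably lost in cutting or transfer. Material that vanishes in between did not adhere.

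5. Recut onto albumin whenever finished slides show a space. If no material remains in the block, grade the surrounding tissue and enter the implant region and any damaged interface as not assessable. An empty space is insufficient evidence of degradation.

6. Give the scorer the coating details and the unimplanted control. Aerogel takes up some stain without ever being implanted, and striations, dark patches and unfocused areas can arise in preparation.

7. Describe the capsule and inflammation, but do not infer growth into pores from surface contact. The pores are too small for light microscopy.

8. Run a separate trial for frozen sections, immunostaining or another aerogel formulation, since retention may differ.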